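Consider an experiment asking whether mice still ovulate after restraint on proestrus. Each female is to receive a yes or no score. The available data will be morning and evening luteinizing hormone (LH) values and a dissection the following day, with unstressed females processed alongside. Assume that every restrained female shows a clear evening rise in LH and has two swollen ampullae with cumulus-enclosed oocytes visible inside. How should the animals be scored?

The amount of dissection needed depends on what the ampullae contain. When a stressed mouse has flat evening LH and empty ampullae, failure to ovulate is not yet established. Most such mice have no oocytes, but an occasional one has them further down the tube. This has been observed in very few animals, and its cause is unknown. It is the reason an unswollen or empty ampulla calls for opening the entire oviduct.

In the present case, both ampullae of every restrained female contain oocytes. These are direct evidence of ovulation, and nothing found lower down could turn a yes into a no. The ordinary procedure is sufficient.

First, collect both oviducts about 16 to 17 hours after the expected LH peak, leaving the ovary and a short piece of uterus attached. Confirm that the unstressed females collected in the same session have cumulus-enclosed oocytes in swollen ampullae.

Second, place the tissue in buffered saline under a dissecting microscope. Puncture each swollen ampulla, let the cumulus mass escape, and count the oocytes. Record the number from each side and note any damage, since a torn oviduct may have lost some of its contents.

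Third, classify each female from which oocytes are recovered in this way as having ampullary oocytes.

Fourth, assess the surge as a separate outcome. One workable threshold is the mean of the proestrous morning LH values plus three standard deviations. Compare each female's evening values with it, and enter the result beside her oocyte count. The ovulation score itself rests on the oocytes.

None of these females has an unswollen or empty ampulla, so none needs further dissection. Score them all as having ovulated, and report the ampullary counts.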